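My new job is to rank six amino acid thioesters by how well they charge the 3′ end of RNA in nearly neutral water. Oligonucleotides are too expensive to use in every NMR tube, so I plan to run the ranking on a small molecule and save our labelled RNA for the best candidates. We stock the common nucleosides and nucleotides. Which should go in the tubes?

Most people would reach for 5′-AMP, since it looks like the last residue of a strand. But with alanine ethyl thioester at pH 6.5, it gives far less diol ester than adenosine, while RNA's terminal diol reacts well. I could end up discarding useful thioesters. Plain adenosine is the better stand-in, and its 5′-hydroxyl reacts too little to need protection.

I'll mix 20 mM adenosine with 200 mM of each thioester in 0.5–1 M MES, pH 6.5, at room temperature, and record spectra after 18–24 hours. The amines must stay free, as N-acylation stops the reaction. Alanine ethyl thioester will be my benchmark and should esterify a fifth to a quarter of the adenosine.

Labs don't all get the same result here, and my thioesters may differ too. Each therefore needs one comparison of adenosine, 20 mM 5′-AMP and a short RNA duplex, in separate tubes at a measured pH of 6.5. Wherever adenosine departs sharply from the duplex or gives appreciable 5′-ester, I'll use the duplex. Otherwise I'll rank on adenosine and confirm the winners on duplex RNA.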